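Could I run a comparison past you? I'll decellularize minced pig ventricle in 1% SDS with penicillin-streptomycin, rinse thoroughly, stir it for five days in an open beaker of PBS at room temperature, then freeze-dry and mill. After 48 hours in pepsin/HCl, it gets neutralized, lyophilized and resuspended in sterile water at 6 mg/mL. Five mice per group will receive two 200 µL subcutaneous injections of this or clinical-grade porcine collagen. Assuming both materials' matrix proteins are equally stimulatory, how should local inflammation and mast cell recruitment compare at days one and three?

Equal matrix activity predicts equal inflammation only if nothing else stimulatory is injected. Consider a bacterium landing in the open beaker. The SDS and antibiotics have been rinsed away, leaving stirred, aerated, room-temperature buffer full of protein-rich tissue. Environmental Gram-negative organisms can grow well there. At a rough doubling time of a few hours, five days allows a tiny inoculum to become a heavy population, and even a million cells per millilitre can look clear.

Freeze-drying and pepsin/HCl will kill many of those bacteria, but much of their endotoxin and other cell wall material will remain active. Neutralization, lyophilization and sterile water remove none of it. Each mouse receives 2.4 mg of material, so just ten parts per million of endotoxin would deliver 24 ng, roughly a few hundred endotoxin units and enough for local inflammation. Several days of growth could readily exceed that, whereas clinical-grade collagen is controlled for sterility and endotoxin. Residual SDS is a much smaller concern after such extensive washing.

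Within minutes to hours of injection, resident macrophages and mast cells encounter these bacterial products through TLR4 and TLR2 and begin producing cytokines. Neutrophils arrive over the following hours, and monocytes follow, so both sampling days fall within this response.

The heart hydrogel will therefore probably cause more inflammation than the collagen despite equally stimulatory matrix proteins, with more neutrophils at day one and more macrophages at day three. Mast cell activation and recruitment are also likely to be greater, although numbers may lag until day three. That excess could be mistaken for a property of cardiac matrix. A fair comparison needs a fresh batch washed in closed, sterile vessels, preferably cold, with the wash cultured and both final materials shown to have similarly low endotoxin using spike-recovery controls. Sterilizing the existing batch would not reliably remove endotoxin.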